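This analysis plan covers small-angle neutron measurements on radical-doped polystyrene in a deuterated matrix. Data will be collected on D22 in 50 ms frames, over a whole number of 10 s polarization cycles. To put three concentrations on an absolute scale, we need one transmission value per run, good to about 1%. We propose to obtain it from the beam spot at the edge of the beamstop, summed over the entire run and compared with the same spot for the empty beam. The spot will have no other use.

Transmission will be taken from the spot as proposed. Such a spot becomes hazardous when individual frames are divided by it in a search for very weak periodic signals. With this detector and timing it carries an instrumental modulation approaching 0.1%, which the division would transfer to every Q.

Here the spot supplies only one number for each run, with a tolerance of 1%. The modulation is more than ten times smaller than that tolerance, and it cancels when complete cycles are summed. It therefore has no bearing on the absolute scale.

We will integrate a fixed pixel region around the spot over all frames, subtract the local background, and divide by the incident monitor counts for the run. The empty-beam measurement will be treated in the same way, with collimation and beamstop unchanged. The ratio of the sample value to the empty-beam value gives T, and we will count until its statistical error is comfortably below 1%. That single T will be applied to the whole run, with no correction for modulation.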